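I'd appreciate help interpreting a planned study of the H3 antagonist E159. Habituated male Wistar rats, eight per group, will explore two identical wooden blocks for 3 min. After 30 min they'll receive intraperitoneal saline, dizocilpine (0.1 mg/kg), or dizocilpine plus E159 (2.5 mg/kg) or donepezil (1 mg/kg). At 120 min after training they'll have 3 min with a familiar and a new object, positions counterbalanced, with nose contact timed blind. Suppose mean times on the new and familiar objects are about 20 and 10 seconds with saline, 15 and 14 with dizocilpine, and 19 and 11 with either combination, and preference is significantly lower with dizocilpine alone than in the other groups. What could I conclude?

The obvious reading is that dizocilpine impairs object recognition and that E159 counters the impairment. Taking the difference between new and familiar times as a fraction of their total, your means give discrimination indices of about 0.33 with saline, 0.03 with dizocilpine and 0.27 with either combination.

What could undo this is an effect on movement or interest in objects. Dizocilpine can alter both, and it may still be active at testing, 90 minutes after injection. If the rats were too restless, unsteady or uninterested to inspect the objects, poor preference would say little about memory. However, that should show up in total contact time, which is 30 seconds with saline, 29 with dizocilpine and 30 with either combination. The dizocilpine rats investigate just as much, but divide their time almost equally. Injection also follows training, so the drugs cannot have changed how well the objects were first explored, and counterbalancing deals with side preferences.

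The memory interpretation therefore holds. You could conclude that E159 at 2.5 mg/kg, given after training, largely counteracts the dizocilpine-induced deficit in object recognition at a two-hour delay in male rats, with an effect similar in size to that of donepezil at 1 mg/kg.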